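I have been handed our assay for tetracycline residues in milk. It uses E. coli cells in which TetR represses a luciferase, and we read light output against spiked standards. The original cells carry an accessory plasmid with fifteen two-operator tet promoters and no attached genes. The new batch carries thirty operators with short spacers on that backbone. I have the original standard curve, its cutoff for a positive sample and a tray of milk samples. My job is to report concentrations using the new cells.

A quick conversion with the old curve would probably overstate low residues and could call clean milk positive. Both plasmids have thirty sites, but operators freed from promoters trap TetR more effectively, even though the original promoters had no genes. I should expect brighter blanks, a response to less tetracycline and a smaller ratio of full signal to blank.

I cannot simply apply a correction. No general factor exists, and the evidence is too limited to tell me the size in milk. I will run old cells, new cells and an empty-backbone strain in antibiotic-free milk, with standards extending well below our usual range.

Over doses that leave growth unaffected, I will fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), taking I as concentration, αk as blank signal, k as amplitude, K as midpoint and n as steepness. The new cells get their own curve and a cutoff from their own replicate blanks. If their response is nearly flat, I will request fewer operators before reporting any concentrations.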